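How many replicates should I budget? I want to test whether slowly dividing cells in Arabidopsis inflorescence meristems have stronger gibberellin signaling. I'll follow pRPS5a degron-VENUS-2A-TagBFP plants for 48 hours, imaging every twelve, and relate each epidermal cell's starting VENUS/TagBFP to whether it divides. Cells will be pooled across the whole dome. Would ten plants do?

Best answer: Before counting plants, notice that you're comparing a normalized signal across different cell populations. If the normalization behaves differently among them, replication only makes the error more precise. On Western blots, for instance, prolonged treatment with some AKT inhibitors can reduce total AKT, inflating any measurement divided by it.

Your populations differ in position. Central stem cells divide slowly, and this reporter's VENUS/TagBFP is lower at the center even without a degron, for no established reason. You could get a convincing link between slow division and strong signaling with no hormone involvement.

Budget for two lines, adding a matched nondegradable reporter imaged identically. Scale each control meristem to its peripheral median, then average by position to map the baseline. Divide sensor ratios by that map before relating them to division. This correction is reasonable but unvalidated, so also check whether the control alone gives the correlation. Choose your sample size from plant-to-plant variation in a pilot of both lines.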